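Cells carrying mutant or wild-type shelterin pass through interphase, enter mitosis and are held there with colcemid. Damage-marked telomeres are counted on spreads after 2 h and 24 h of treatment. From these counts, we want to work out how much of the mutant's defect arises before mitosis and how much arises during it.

Write the spread count as S(t) = I + M(t), where I is inherited and M arises in mitosis. Normally M stays near zero for about four hours, giving S(2) ≈ I.

A TRF2 substitution can apparently shorten this lag. Then S(2) overstates I by M(2), and S(24) − S(2) understates mitotic damage equally.

Separating the terms requires another observation, so score untreated interphase nuclei for every allele. Calculate mutant minus wild type within each assay. If nuclei reveal knockdown damage but no mutant excess, ΔI ≈ 0, so ΔS(2) ≈ ΔM(2). A positive value indicates accelerated mitotic deprotection, barring a brief late-G2 defect, which scoring G2 cells can test.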